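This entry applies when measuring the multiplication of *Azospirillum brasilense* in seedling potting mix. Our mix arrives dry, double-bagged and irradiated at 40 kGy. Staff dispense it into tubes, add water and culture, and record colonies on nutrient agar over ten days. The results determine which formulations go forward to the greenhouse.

Most people would first work aseptically and count everything. However, bacteria can survive irradiation and regrow. Failure rates are poorly known, so check every delivery.

1. Incubate wetted mix and plate it repeatedly, because rare survivors need time to become detectable.
2. If anything grows, autoclave all portions alike and retest, because survivors inflate counts and may compete.
3. Plate matched uninoculated tubes at every sampling, keeping plates at least a week to reveal slow growers.
4. Verify colony types by strain-specific PCR before reporting growth, because nutrient agar supports many species.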